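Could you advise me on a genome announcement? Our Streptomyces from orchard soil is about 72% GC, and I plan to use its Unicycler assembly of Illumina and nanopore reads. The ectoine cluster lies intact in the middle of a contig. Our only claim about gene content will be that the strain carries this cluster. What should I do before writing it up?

Go ahead with the assembly you have. Above roughly 70% GC, hybrids that start from short reads can omit entire clusters. Labs differ in whether they see this, so a claim of absence would call for checking against a separate long-read assembly.

Your cluster, however, is already there in full, and you are claiming only its presence. Sequence missing elsewhere cannot undo that finding. Record the coordinates, annotate the genes, name the assembler, and report that the strain carries the ectoine cluster.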